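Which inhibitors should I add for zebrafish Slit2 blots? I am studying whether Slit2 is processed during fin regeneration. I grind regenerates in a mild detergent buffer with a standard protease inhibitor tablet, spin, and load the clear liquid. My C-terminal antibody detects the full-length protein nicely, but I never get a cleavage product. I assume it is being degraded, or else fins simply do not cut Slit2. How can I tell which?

Before buying inhibitors, test a third possibility, which is that the fragment never reaches your gel. Pieces of a secreted protein can extract differently from the intact form, so your blot cannot say how much is cut.

Drosophila embryos offer a precedent, though a mixed one. Slit's C-terminal piece may show clearly at around 80 kDa with no collagenase, or hardly at all until collagenase reveals it at around 40 kDa. Why labs differ is unknown. Matrix binding is a tentative explanation resting on qualitative blots, and you will have to test whether it applies to fish.

1. Look at both sizes and the size predicted for your protein. Above all, use an N-terminal antibody, since finding that fragment demonstrates cleavage regardless of its partner. Record your buffer and spin.
2. If the C-terminal piece is still missing, dissociate fresh tissue gently. The fly recipe uses about 75 embryos in 500 µL M3 medium and about six loose Dounce strokes without twisting. Substitute a fish-compatible medium and recalibrate, treating tubulin release as a sign of damage.
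3. Centrifuge for five minutes at 4,000 × g and keep the liquid for your blot. Any concentrator needs a cutoff far below the fragment's mass.
4. Rinse the cells in PBS and take them up in 20 µL. Add 2 µL of 10 mg/mL type VII collagenase and leave for 20 minutes at room temperature. Prepare an identical tube without enzyme.
5. Centrifuge for seven minutes at 4,000 × g, then blot each supernatant and lysed pellet.
6. Heat your usual discarded pellet in SDS and run that too. Separately, expose soluble full-length Slit2 to collagenase to make sure the treatment does not create the fragment.

If that control is clean, a band seen only after digestion supports retention, although it neither measures the retained share nor rules out degradation. Until then, report that no C-terminal fragment was detected under your extraction conditions and that its recovery was untested.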